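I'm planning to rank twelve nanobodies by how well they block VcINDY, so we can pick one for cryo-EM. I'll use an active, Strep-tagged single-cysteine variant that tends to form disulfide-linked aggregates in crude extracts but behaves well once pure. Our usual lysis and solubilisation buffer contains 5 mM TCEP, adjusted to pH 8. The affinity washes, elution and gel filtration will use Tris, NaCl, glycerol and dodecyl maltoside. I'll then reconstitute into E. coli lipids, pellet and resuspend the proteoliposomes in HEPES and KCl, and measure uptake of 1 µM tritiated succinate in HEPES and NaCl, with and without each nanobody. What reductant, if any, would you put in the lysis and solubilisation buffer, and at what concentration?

The reductant has a specific job here. Your variant forms disulfide-linked aggregates in crude extract, so its cysteine needs protection during lysis and solubilisation. Since it behaves well once pure, that protection can end at the affinity column, which is what your buffers already arrange.

There is a reason to pause over TCEP with this transporter. It carries three carboxylates, and VcINDY recognises small carboxylates, so competition is conceivable if millimolar TCEP meets 1 µM succinate. That is only a structural argument, though, and the two should never meet at those concentrations. Affinity washes, elution, gel filtration, reconstitution and pelleting all lie between them, with no fresh TCEP added.

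Could enough travel with the protein anyway? TCEP is small, charged and very water soluble, so it should not accumulate in dodecyl maltoside micelles or lipids. Anything weakly bound at the substrate site should dissociate during purification. Persistent inhibition would require remarkably tight binding or a lasting chemical change, and nothing you describe suggests either.

The same separation protects the nanobodies, whose disulfides could otherwise be a concern, because they only arrive at the assay. VcINDY itself has no internal disulfide to lose with just one cysteine per chain. Strep affinity capture generally tolerates this amount of reductant, and you have already dealt with the acidity of TCEP by adjusting the buffer to pH 8.

Switching to DTT or mercaptoethanol would remove the carboxylates, but give you a reagent more prone to air oxidation in exchange for solving an unlikely problem. Lowering or omitting the TCEP would risk the aggregation you already know about, with no clear benefit to the ranking.

I would keep 5 mM TCEP at pH 8 in the lysis and solubilisation buffer and leave it out from the affinity washes onward, as you planned. During the gel filtration you are already running, take the symmetrical dimer peak and leave behind any early shoulder, so that all twelve nanobodies are compared on well-behaved protein. I am quite confident that TCEP used this far upstream will not affect which one you pick.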